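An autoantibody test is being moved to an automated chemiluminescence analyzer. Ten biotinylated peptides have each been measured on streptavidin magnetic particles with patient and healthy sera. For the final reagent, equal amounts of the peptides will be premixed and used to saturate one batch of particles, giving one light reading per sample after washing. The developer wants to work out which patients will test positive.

Consider what survives washing. An IgG held by both arms stays attached much longer than one held by a single arm. With N peptides sharing a particle, a given neighbor matches with probability about 1/N, here one tenth. Adding particles increases antigen without changing that probability. This is the likely, though unproven, reason blends typically read below a serum's best peptide.

Let B be that best individual signal and M the blend's signal, both measured with identical detection and corrected for the serum's binding to peptide-free particles. Define retention as r = M/B. It must be measured, separately for weak reactors, because the neighbor argument does not give its size.

Healthy sera run on the blend supply its own cutoff, C. Detection requires rB > C, so patients with B < C/r are at risk. If r were one half, B would need to exceed 2C. Strong responses clear this bar, whereas moderate ones often cannot.

It follows that you should blend strong peptides first and admit others only for a net gain at matched specificity. Small blends behave inconsistently across laboratories, so verify yours against the individual reagents on independent sera.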